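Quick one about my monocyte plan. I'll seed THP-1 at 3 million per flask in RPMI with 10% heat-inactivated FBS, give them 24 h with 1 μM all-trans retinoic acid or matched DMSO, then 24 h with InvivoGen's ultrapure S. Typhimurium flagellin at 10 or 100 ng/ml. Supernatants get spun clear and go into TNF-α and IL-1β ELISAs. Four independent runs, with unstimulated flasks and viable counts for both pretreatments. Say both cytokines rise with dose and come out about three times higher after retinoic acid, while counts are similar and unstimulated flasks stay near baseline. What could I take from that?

Let's start with what the ELISAs see, which is cytokine accumulated in the medium. That depends on how many cells we have, how much each releases and what is stimulating them. Similar viable counts rule out a threefold difference in cell number, and the quiet unstimulated flasks tell us that retinoic acid alone isn't supplying the signal.

Now suppose flagellin did nothing at all. Could we get the same picture? Contaminating endotoxin would rise with dose, and retinoic acid can increase CD14 and make THP-1 cells more sensitive to it, so our controls wouldn't expose it. But we would need roughly tens to hundreds of picograms per ml, and often more in these cells. Ultrapure flagellin typically carries less than about 0.05 EU per microgram, which works out to roughly 0.5 pg/ml at our top dose and a tenth of that at the lower one. With only that present, we'd expect flat responses. Meanwhile, THP-1 cells express TLR5, and 10 to 100 ng/ml is a normal range for activating it.

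We might also wonder about dying cells spilling pro-IL-1β, which some ELISAs partly detect. To explain the difference, leakage would have to be much greater after retinoic acid. Similar counts argue against that, and it wouldn't explain the parallel rise in TNF-α, which is made on demand and actively shed.

So we can take the result at face value: retinoic acid pretreatment enhances dose-dependent, flagellin-induced TNF-α and IL-1β release from THP-1 cells about threefold under these conditions. TLR5 is the likely route, although this experiment doesn't tell us whether the gain comes from more receptor, stronger downstream signalling or partial differentiation. The plan is sound as it stands.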